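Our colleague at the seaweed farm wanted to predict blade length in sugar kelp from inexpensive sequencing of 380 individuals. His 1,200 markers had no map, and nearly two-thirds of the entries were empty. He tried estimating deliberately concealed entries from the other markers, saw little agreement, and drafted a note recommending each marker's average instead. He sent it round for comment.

The note would wrongly treat poor genotype recovery as proof that imputation cannot help predict blade length. With this much missing, typical per-marker R² may be negligible just when mean substitution costs most. Individually unreliable estimates can jointly convey who is related to whom.

He should impute the whole panel by iterative random forest regression, omitting phenotypes and keeping fractional values. He should then cross-validate one blade-length model on that version and on the mean-filled version, reusing the same repeated folds, and recommend the better predictor. Evidence beyond cereals is thin, so either could win.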